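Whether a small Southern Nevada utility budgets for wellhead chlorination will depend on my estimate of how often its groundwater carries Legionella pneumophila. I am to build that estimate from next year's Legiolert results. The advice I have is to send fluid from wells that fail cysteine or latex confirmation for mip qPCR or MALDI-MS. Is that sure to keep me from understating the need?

It largely recovers the missed positives, though I cannot promise every one. In this groundwater, some Legiolert wells containing L. pneumophila grow sparsely without cysteine and fail latex. Scoring them negative would lower my detection rate and weaken the case for chlorination. Both species tests are independent of those traits, and I should expect around two thirds of samples growing without cysteine to confirm.

I will hold such samples as presumptive, test their well fluid directly, and sample more positive wells whenever the first fails. The budget estimate will count these confirmations together with the conventional ones.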